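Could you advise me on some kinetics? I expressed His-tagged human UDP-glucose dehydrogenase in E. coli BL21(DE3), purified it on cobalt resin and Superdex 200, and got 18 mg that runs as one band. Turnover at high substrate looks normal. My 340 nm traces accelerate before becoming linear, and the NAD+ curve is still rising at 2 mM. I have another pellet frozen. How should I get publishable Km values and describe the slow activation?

Traces like yours arise because the enzyme leaves E. coli carrying UDP-4-keto-xylose, which stabilizes its inactive hexamer and survives salt washes, dialysis and gel filtration. It causes the lag and can inflate the NAD+ Km tenfold or more while barely changing maximal turnover, so purify your spare pellet before fitting anything.

1. Load the cobalt column. Wash to baseline with phosphate (50 mM Na/K, pH 7.8) containing 300 mM NaCl and 5 mM imidazole, then 1 M NaCl, then 10% glycerol.
2. **Wash with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until the 260 nm peak passes.
3. Elute with phosphate containing 300 mM imidazole, and dialyze.
4. Scan an aliquot at about 7 mg/mL, boil it for one minute, cool, spin and scan the supernatant. For a 1 cm path, nucleotide molarity is supernatant A262/9,820, and subunit molarity is (original A280 − supernatant A280)/50,600. Extend the borate wash unless their ratio approaches zero.

Confirm that the lag has gone, then repeat both saturation curves. Mild negative cooperativity for NAD+ should remain.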